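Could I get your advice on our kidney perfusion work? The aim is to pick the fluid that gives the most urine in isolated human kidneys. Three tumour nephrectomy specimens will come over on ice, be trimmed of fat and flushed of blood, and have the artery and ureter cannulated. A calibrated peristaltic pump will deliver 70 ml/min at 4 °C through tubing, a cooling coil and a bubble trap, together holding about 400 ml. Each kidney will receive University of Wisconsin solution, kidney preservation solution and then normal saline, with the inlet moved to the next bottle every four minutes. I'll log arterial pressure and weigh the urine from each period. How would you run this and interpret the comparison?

I'm thinking first about what the balance measures. At 4 °C, tubular transport is largely shut down, so urine is mostly passive filtrate, governed by pressure, viscosity and the colloid in the fluid actually inside the kidney. That need not be the fluid in the current bottle.

Four minutes at 70 ml/min moves only 280 ml, while the circuit holds 400 ml. Each new fluid therefore takes about 5.7 minutes to arrive, longer than its whole collection period. If I prime with University of Wisconsin solution, the second fluid enters the line at minute 4 and reaches the kidney at about 9.7. Saline enters at minute 8 and arrives at about 13.7, after collection has ended. Mixing in the bubble trap blurs those boundaries, but the first two samples would still essentially represent Wisconsin solution, and the supposed saline sample would represent the first two fluids.

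Would I see differences even if all three fluids were equivalent? I probably would, as the ureteric cannula fills, the vessels open and the tissue swells. With a fixed order, that drift would look like a fluid effect, and neither pump calibration nor pressure logging would separate them.

I wouldn't rank the fluids from this schedule. I'd switch between primed, chilled lines at a valve beside the artery, or flush the circuit through a bypass, and check the delay with dye before using a kidney. I'd then wait for venous effluent and urine composition to change over and for flow to settle before collecting. Without replumbing, I'd allow roughly three circuit volumes, about 17 minutes, plus kidney washout. I'd rotate the order across the three kidneys, repeat the first fluid at the end, and compare urine volume per minute alongside pressure. Saline may well give the most because it is thin and lacks colloid, but that would indicate easier filtration rather than better preservation.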